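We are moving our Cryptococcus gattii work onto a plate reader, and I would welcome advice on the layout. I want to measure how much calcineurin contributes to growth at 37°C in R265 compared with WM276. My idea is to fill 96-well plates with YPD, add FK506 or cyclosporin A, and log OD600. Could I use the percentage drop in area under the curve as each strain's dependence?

Each treated curve arises from the strain's need for calcineurin, the drug's action in that strain and the culture conditions. Your percentage cannot separate these. On agar at 37°C, R265 is hurt more by deletion than by FK506, and less clearly more than by cyclosporin A. Its mutants outgrow those of sensitive strains on agar, yet are about as impaired in shaken liquid. Microwells need their own check.

Build the layout around two independent catalytic-subunit deletions per strain. Grow these and their parents in triplicate at 24°C and 37°C, with constant shaking conditions, for 96 hours. Using blank-corrected areas, calculate dependence as 1 − (mutant area ÷ parent area). Spot fivefold dilutions on YPD agar at both temperatures for 48 hours as well, and report both formats.

Add wells with vehicle, your usual dose and a higher soluble dose, with and without pretreatment. A treatment can replace deletion only if it brings the parent to the untreated mutant's level and does the mutant no further harm at either temperature. Otherwise, take your dependence figures from the mutants.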